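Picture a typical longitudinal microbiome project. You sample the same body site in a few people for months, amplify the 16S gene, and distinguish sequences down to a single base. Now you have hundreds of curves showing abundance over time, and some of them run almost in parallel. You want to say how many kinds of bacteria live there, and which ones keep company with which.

Parallel curves tell you which pairs to investigate, provided the pattern holds within a host in both counts and proportions. Can the ratio tell you more? Less than you would hope. Two species that feed each other may give a flat line with memoryless noise. Two genes in the same cells may give a meandering line, because strains with different copy proportions come and go.

So ask the genomes. Classify both sequences, measure their similarity, and search for each, over its full length, in whole genomes of both taxa and their relatives. Does one genome carry both exactly, at separate loci? Then merge your tightly covarying pair, even with some drift. Does each belong to a different taxon, missing the other's genomes by much more than the percent or so that separates copies? Then keep two organisms, however flat the line. Are they close, but never found together? Then report both possibilities.

Remember that this rule is lightly tested and needs good genome coverage. A reference shows what a cell can contain. To learn what your host's cells contain, sequence isolates.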